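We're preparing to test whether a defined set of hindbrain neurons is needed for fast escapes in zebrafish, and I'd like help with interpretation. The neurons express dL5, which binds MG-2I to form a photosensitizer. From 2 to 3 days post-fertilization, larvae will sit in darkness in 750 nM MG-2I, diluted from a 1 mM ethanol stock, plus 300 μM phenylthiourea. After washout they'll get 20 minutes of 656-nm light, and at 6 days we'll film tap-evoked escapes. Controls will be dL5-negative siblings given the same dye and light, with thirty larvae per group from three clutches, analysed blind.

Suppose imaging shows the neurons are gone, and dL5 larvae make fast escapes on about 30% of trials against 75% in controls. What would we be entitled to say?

I'll go through what these larvae meet besides the ablation, starting with the bath. The stock contributes 0.075% ethanol, a low exposure that ends three days before filming. Phenylthiourea deserves more thought, since 300 μM is above the usual 200 μM, and besides blocking pigment it can affect thyroid function and eye development. As a thiourea it could also scavenge oxidants. But exposure lasts one day, begins after early development and is shared by both groups. Controls escaping on 75% of trials have a working circuit, and the missing neurons show that any scavenging didn't prevent killing.

Next I consider the dye and lamp. MG-2I is a cationic dye that could linger in tissue, including the hair cells that sense a tap, and red light could warm the dish. However, unbound dye is a very poor photosensitizer, and the negative siblings get the same dye, warmth and handling. Those effects might shift the shared baseline, but they wouldn't open a 45-point gap.

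That leaves what only the positive larvae have, which is dL5 and its complex with the dye. Could its singlet oxygen injure neighbouring escape neurons? It travels only a fraction of a micrometre in tissue, so direct damage should stay largely within expressing cells. Nor do I have a reason to expect dL5 alone to more than halve escapes. Unilluminated dL5 siblings would check that cheaply, but cell loss is much the likelier explanation.

Provided expression is confined to the set described, I'd say these neurons are needed for a normal probability of fast, tap-evoked escapes at 6 days, with ablation reducing it from about 75% to 30%. I wouldn't call them indispensable for every fast escape, since the remaining responses could reflect parallel pathways or compensation over three days. The result also leaves open whether they relay the stimulus, set the threshold or drive the movement.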